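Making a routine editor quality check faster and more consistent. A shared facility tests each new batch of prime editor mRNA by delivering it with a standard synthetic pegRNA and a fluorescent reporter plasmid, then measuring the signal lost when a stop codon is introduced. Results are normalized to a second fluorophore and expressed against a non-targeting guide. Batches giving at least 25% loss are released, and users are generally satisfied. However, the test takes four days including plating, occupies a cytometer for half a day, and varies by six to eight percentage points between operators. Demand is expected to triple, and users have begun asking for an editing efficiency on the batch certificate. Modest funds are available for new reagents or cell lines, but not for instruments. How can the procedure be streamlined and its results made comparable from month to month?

I would replace the plasmid assay with a stable reporter line, frozen in assay-ready aliquots, and report every batch against a reference lot of mRNA. This removes plasmid delivery and culture history as variables, while the reference corrects for much of the remaining operator and day variation.

Choose a single-copy reporter in which editing restores a signal, since gain appears sooner than loss and has little background. Luciferase is best if a plate luminometer is available. Otherwise, use GFP with 96-well acquisition where possible and a fixed gating template. Bank a year's supply of cells, and store single-use aliquots of reference mRNA and one pegRNA lot at −80 °C.

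Thaw cells directly onto transfection complexes in a 96-well plate and read at a fixed time, typically 24 to 48 hours. Confirm first that freshly thawed cells transfect well, and allow overnight recovery if they don't. Test batches together in triplicate at three or four doses, starting around 10, 30 and 100 ng per well, because a saturating dose hides weak batches. Include the reference and a no-editor control on every plate, and use shared master mixes. Checking mRNA integrity beforehand saves testing degraded material.

For the certificate, lyse parallel wells and send the target amplicon for sequencing. The current loss figure probably overstates editing, because a targeted nickase can lower reporter protein without writing an edit, and neither the non-targeting guide nor the second fluorophore reliably corrects for that. Report intended edits and indels with the cell line, target, dose and time, alongside potency relative to the reference. State that efficiency will differ at users' own targets. If making a line is impractical, sequencing a standard endogenous site in banked cells is a good alternative that also frees the cytometer, though turnaround depends on the provider.

Run old and new tests together on about ten batches, including deliberately degraded samples and different operators. Also include Cas9 H840A nickase mRNA lacking reverse transcriptase, with the standard pegRNA, to see how much of the old 25% threshold can be reached without editing. Set the release limit from those data, using sequencing as the standard. Then chart the reference over time, repeat runs that fall outside its limits, and overlap each new reference, cell or pegRNA lot with its predecessor.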